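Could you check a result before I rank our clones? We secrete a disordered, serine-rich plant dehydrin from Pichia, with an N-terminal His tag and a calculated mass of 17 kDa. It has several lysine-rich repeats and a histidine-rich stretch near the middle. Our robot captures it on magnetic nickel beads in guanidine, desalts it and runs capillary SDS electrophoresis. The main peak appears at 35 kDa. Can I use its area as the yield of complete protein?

That internal histidine stretch could bind your beads without any tag, even in guanidine. Yeast proteases can cut at the lysines, and O-mannosylation can slow the remaining piece enough to outweigh its lost length, in a capillary just as in a gel.

Hold off on ranking. Run the eluate on a slab gel, locate the corresponding band, and compare anti-His and anti-dehydrin blots. Obtain its start by Edman sequencing, and check its end with a C-terminally tagged version. Count the peak as complete protein only when both ends are accounted for.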